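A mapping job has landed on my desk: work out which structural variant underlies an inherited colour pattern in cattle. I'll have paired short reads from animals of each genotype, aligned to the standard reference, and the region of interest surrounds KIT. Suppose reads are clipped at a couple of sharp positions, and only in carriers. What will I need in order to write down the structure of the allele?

Above all, I'll need sequence running right across each position. Joining the positions into one rearrangement is tempting, but at cattle KIT, a single segment absent from the reference can produce clipping both where it belongs and at an intact site hundreds of kilobases away. Its reads have no correct home, so the aligner settles for a partial match and clips the remainder. Both clusters follow the real allele, which means that carrier status tells me nothing about which location is right.

So my first request is for high-molecular-weight DNA from both kinds of homozygote, since PCR in a heterozygote favours the shorter allele. I'll put primers in cleanly aligned flanks around every position, run long-range PCR, size the products on a gel and sequence them with long reads. Wherever a carrier matches the reference from flank to flank, the site is intact.

Then I'll correct the recovered sequence with short reads, locate it by BLAST and insert it into the reference, adjusting the junctions until clipping there stops. Remapping should largely clear all the clusters. I'll order primers for every position and report only the breakpoints that the sequenced products show.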